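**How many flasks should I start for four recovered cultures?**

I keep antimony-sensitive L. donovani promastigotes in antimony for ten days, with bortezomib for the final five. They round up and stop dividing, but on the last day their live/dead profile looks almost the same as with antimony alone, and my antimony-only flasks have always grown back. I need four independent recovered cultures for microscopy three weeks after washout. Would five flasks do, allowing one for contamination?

**Best answer**

Five flasks could easily leave you with one recovered culture or none, because that plan treats stained survivors as cells able to divide. Your assay reports membrane integrity. Arrested cells can pass it and never multiply again, even after a reversible inhibitor is removed. Matching the control's staining does not mean matching its recovery.

1. Run a regrowth pilot with your exact line, doses and timing, including antimony-only controls. Repeat it for any other schedule, since giving the drugs together can change recovery without much changing the stain.
2. Record absolute viable counts at washout. Ratios to a control hide how many cells were there to begin with.
3. Wash each independent culture, resuspend it in drug-free medium and look weekly for motile, multiplying parasites.
4. On day 21, calculate p as flasks regrown divided by flasks followed, with an exact binomial interval. Confirm that the controls regrew and that positives survive passage.
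5. Choose the smallest n for which P[Binomial(n, p) ≥ 4] meets your required confidence. In R, that probability is `1 - pbinom(3, n, p)`.

If you cannot pilot first, provisionally assume p of 0.20 to 0.25 for a sensitive line that stays arrested on this regimen. At 0.25, you need **25 flasks for 90% confidence or 29 for 95%**, plus contamination spares. Simply dividing four by 0.25 gives 16 flasks, which succeeds only about 60% of the time.

That starting value rests on thin evidence, so recalculate with a lower p to see your risk and replace it with your own estimate when you can. Do not carry it over to other second drugs, after which regrowth may be routine, or to intracellular amastigotes.

Finally, keep the negative flasks, since recovery can take five weeks or so. Record them as "no regrowth by day 21" rather than sterile.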